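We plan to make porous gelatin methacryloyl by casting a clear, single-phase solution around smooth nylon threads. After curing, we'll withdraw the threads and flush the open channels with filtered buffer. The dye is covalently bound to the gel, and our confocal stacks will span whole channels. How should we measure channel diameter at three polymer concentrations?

The natural tool measures from each dark voxel to the nearest bright one, which means accepting any bright outline as a wall. That goes wrong when something else inside the cavity supplies an outline. In demixing hydrogels, coarsening pores can trap droplets of labelled matrix, and these shrink the calculated diameters, sometimes in only one formulation.

Your channels offer no such opportunity. Solid thread occupies them while the gel sets, there is no demixing to shed droplets, and afterwards they hold filtered buffer. The nearest bright surface is therefore the wall that you want.

Use an ordinary distance transform. Correct for intensity loss with depth, segment gel from buffer, and enter the true voxel dimensions. Take twice the distance along each channel's centreline as its local diameter, using the same procedure at all three concentrations.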